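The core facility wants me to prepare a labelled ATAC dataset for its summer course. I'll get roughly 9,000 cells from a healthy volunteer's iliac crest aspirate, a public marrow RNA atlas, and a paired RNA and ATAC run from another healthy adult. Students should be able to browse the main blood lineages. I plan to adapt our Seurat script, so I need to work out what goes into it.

The line to change is the one that feeds peaks into the ATAC reduction. For healthy human marrow, that input puts more cells in the wrong broad lineage than gene activity does, and I don't want students learning from avoidable mislabels. Switching to PLS regression wouldn't rescue it, since peaks do worse there too.

So I'll sum fragments over each gene body and the customary 2 kb upstream, for both the paired run and the course cells. Gene coordinates and normalization must match. Then I'll compute the paired run's ATAC reduction from that matrix, project the course cells into it, and transfer the atlas labels by bridge integration. Having gene names on the ATAC features is no reason to drop the paired run, which remains the bridge.

If students ask why pooling helps, I'll say that reduced noise is the likely explanation, but undertuned peaks or too small a bridge remain possible. Peaks can go in the motif exercise. The labelling script gets gene activity.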